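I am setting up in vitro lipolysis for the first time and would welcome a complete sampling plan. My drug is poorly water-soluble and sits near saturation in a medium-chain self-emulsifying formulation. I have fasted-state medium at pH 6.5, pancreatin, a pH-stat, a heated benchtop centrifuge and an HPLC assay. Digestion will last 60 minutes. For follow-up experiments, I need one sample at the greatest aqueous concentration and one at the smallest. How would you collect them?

Your best pair will probably be just before enzyme addition and about 5 minutes after it. Fine droplets remain in the supernatant, so the dispersion can read close to the total. Early digestion can send much of the drug into dense oil and precipitate. Some then returns, which is why the endpoint may lie far above the minimum.

1. Run a pilot at your intended loading and enzyme activity. Take small samples during dispersion and at 5, 10, 15, 30 and 60 minutes of digestion. Add an earlier point if the exact minimum matters.
2. In the main runs, collect the high sample at the very end of dispersion.
3. Collect the low sample at the pilot's minimum, or at about 5 minutes without a pilot. Inhibit lipase immediately so that digestion does not continue in the tube.
4. Centrifuge all samples alike, for example at 9,800 g and 37 °C for 15 minutes. Avoid the drug-rich oil just above the pellet, which would inflate your result.
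5. Assay an uncentrifuged sample too. Calculate percent aqueous as 100 × aqueous concentration / total concentration, correcting for dilution by enzyme and titrant. Compare different loadings by absolute concentration.
6. Check that the high sample is near the total and the low sample well below it. If not, revisit the time course, because relabelling tubes cannot recover a missed extreme.

Composition can change this pattern. Lipophilic salts at roughly 10% by weight or more may separate as oil during dispersion, so that stage need not be highest. A blend with around 60% surfactant may form no dense oil and dip only slightly.

The evidence covers one acid and its salts, so your pilot matters, especially if you move to long-chain lipids or fed media. Finally, these values include drug in droplets and micelles and need not predict free concentration or membrane flux.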